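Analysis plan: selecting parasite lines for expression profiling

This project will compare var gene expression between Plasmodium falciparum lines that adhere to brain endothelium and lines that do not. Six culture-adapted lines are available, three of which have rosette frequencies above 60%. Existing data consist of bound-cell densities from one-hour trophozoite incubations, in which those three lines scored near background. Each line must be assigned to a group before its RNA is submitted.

A low density arises when a parasite cannot bind, but it can also arise when surrounding red cells keep it from the endothelium. Such shielding is inferred rather than proven, yet accepting these scores could turn our expression comparison into one of rosetting status. Purifying the trophozoites would merely replace rosettes with aggregates of infected cells.

Group assignment will therefore await new measurements. Synchronized, unpurified rings (5% parasitemia, 1% hematocrit, no heparin) will mature on the monolayers overnight, settling before PfEMP1 appears and rosettes assemble. Slides will then rest upside down on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes, because hand washing can strip these weakly attached cells. Density will equal total bound infected cells divided by the total area of ten or more predetermined fields.

Support for this procedure is narrow and differs among laboratories. The analyst must check it against nonrosetting binders and nonbinders, each started as rings and as trophozoites with identical washes. A rosetting line will enter the adherent group if it reproducibly exceeds the negative control and its bound cells stain for the rosetting variant.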